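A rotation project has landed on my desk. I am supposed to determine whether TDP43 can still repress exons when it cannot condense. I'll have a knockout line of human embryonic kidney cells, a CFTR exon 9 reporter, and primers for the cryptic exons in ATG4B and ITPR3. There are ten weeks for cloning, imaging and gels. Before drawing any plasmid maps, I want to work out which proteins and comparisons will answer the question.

The mutation is the choice that matters most. My instinct is to spare the conserved helix and remove all the aromatics around it. But in these cells that damages reporter skipping almost as badly as deleting the C-terminal domain, and I couldn't pin the damage on droplets. At least some of it comes from losing two tryptophans. Changing that pair alone to serine substantially impairs reporter splicing while droplets, though more liquid, still form.

Changing just the phenylalanines to serine gives me what I need, because visible condensation stops and splicing largely survives. So here is my order of work.

First, I'll make that substitution in the disordered region, keeping the tryptophans, tyrosine and helix.

Second, I'll build wild-type and mutant imaging constructs with GFP replacing the RNA recognition motifs. At 24 hours after transfection, I'll score droplets against nuclear fluorescence, so that I compare equally bright nuclei.

Third, I'll put the reporter into knockout cells with full-length wild type, full-length mutant or a C-terminal deletion. Expression must match, or a dose difference could pass for a mutant defect. I expect the mutant to fall only slightly short of wild type.

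Fourth, I'll make stable lines with 2–4 µM nuclear TDP43 and run RT-PCR for ATG4B and ITPR3. The reporter can't stand in for them, since all-aromatic mutants that fail on it retain substantial endogenous activity, for unknown reasons. My mutant should skip both cryptic exons about as well as wild type.

Fifth, I'll word the conclusion around bulk condensation. The tryptophans could be holding together assemblies on RNA below the microscope's resolution, so I won't claim that all self-association is unnecessary.

The stable lines will take longest. I'll order the phenylalanine-to-serine gene today and start those lines as soon as it is cloned.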